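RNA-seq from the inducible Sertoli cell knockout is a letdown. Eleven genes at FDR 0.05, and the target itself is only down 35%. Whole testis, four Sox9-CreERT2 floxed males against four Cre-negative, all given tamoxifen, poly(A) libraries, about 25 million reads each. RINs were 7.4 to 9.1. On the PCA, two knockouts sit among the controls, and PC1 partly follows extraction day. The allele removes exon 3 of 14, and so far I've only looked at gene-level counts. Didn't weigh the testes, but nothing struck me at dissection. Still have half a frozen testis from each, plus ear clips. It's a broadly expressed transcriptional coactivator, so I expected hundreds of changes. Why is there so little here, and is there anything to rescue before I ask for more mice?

Dilution is the likeliest explanation. Sertoli cells supply only a small share of adult testis RNA, so germ cells mask changes in any shared gene. Your 35% doesn't measure deletion either, because other cells still express the target and transcripts lacking exon 3 still count. It is actually a large drop for a Sertoli-only deletion.

First, compare exon 3 coverage and exon 2 to 4 junction reads in each mouse. Those junctions should be essentially confined to knockouts, and will show whether the two among the controls recombined poorly or were mislabelled. Check whether losing exon 3 shifts the frame, since an in-frame product might still work. Regenotype the ear clips, and run deletion PCR on a piece of each testis.

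Then refit with extraction day as a covariate, provided both genotypes were spread across days. Run a ranked gene set test on Sertoli-specific genes, which escape the dilution, and check germ cell markers for shifts in composition. Your RINs and depth are adequate, so I wouldn't resequence.

Before grinding any tissue, keep some for cryosections and co-stain the target with SOX9. If many Sertoli nuclei remain positive, improve induction or allow longer for protein loss. If they are negative, request mice for sorted Sertoli cells or RiboTag, and weigh those testes. Little change even then would suggest compensation by a paralogue.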